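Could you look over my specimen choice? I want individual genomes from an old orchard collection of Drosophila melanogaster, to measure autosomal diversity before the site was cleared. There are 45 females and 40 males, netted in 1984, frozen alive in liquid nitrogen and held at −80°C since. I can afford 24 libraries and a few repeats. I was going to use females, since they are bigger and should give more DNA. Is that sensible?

Yes, use the females. I would answer differently for flies that had dried on pins a century or two ago. In that material, preservation appears to count for more than tissue mass. A 1 mg male can give a good genome, while the heavier females tend to supply the weak libraries, possibly because they decay for longer before drying out. Even there, the evidence is thin and labs disagree.

Your flies went alive into liquid nitrogen and stayed frozen, so they never passed through slow drying. More tissue should simply mean more good DNA.

Choose 24 intact females, keep them cold until lysis, and use your normal extraction, library preparation and read length. Hold your usual allowance for repeats, with nothing extra on account of sex. Check the choice on a shallow run by looking at insert length, mapped fraction and duplication, then rebalance the pool and sequence to full depth. Finally, confirm that each fly has an X to autosomal depth ratio near 1, and proceed to your diversity estimates.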